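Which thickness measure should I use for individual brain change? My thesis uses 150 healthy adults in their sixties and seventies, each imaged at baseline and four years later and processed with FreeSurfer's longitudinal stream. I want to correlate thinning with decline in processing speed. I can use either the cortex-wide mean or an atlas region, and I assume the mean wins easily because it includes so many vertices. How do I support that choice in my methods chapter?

Estimate real variation in change separately from error, for every candidate. Take S as the variance of slopes, in percent per year, among similar people with four or more scans spanning over four years. Take E as half the variance of percentage differences between separate-day rescans. For your interval, reliability equals S/(S + E/8).

Pooling vertices cuts S and E by similar fractions, so the mean will probably land around the median region or modestly above it. Draw both components from multiple cohorts before declaring a winner, since the ordering often changes with the dataset.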